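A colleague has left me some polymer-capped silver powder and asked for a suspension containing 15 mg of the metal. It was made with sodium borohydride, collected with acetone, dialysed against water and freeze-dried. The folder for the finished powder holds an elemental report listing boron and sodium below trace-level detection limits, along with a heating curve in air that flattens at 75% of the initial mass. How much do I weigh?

Borohydride followed by acetone makes me think of sodium borate, which can settle out with the particles and inflate the mass left after heating. That requires the salt to be present, though. This powder went through dialysis in water, and its analysis shows neither boron nor sodium, so it has been shown to be free of that salt. I can read the plateau as silver in the normal way. Dividing 15 mg by 0.75 gives 20 mg of powder, which I will weigh and disperse.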